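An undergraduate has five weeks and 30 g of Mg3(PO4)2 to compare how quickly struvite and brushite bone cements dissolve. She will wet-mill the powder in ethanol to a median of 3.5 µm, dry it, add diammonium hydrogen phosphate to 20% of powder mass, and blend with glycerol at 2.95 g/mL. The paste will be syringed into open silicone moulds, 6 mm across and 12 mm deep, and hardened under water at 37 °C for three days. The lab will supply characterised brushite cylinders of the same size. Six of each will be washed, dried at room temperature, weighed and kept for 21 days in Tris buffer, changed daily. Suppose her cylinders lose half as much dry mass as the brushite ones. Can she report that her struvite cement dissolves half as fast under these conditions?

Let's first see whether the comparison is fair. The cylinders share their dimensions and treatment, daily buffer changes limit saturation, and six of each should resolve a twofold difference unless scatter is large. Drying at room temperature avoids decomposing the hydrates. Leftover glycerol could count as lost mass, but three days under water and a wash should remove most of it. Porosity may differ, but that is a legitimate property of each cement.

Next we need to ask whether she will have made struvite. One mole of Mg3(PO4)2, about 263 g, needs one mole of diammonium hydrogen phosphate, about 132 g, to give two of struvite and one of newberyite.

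Is that the only product these ingredients can give? Magnesium ammonium phosphate also crystallises as dittmarite, with one water where struvite has six. Either could leave us a hard white cylinder, and weighing would not distinguish them. Since she mixes with glycerol, we cannot assume she gets the same hydrate as a cement mixed with water.

We can reason as far as that doubt, but we might well expect fine milling to help. Only experiment suggests otherwise, and the evidence so far is limited. In this formulation, powder as fine as hers converts no better and yields mostly dittmarite and leftover Mg3(PO4)2, with very little struvite. Coarser powder favours struvite, possibly because water gets in more easily, though that should not be extended to other cement types.

She therefore cannot report the result as a struvite dissolution rate. Before committing her 30 g, she should change the milling target to about 13 µm, accepting a fairly stiff syringe. She should cast a seventh cylinder and have its phases quantified by X-ray diffraction after the three days, with dittmarite included in the fit. Once struvite is confirmed as the main setting product, she can run the other six and report their relative mass loss over 21 days alongside that composition.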